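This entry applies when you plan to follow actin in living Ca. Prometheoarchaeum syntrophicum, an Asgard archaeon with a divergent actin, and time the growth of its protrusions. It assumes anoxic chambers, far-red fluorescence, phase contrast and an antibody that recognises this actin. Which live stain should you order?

1. Split one culture among original FastAct, FastAct_X, SiR-actin and solvent alone, incubating and imaging identically. Only original FastAct stains living Ca. Lokiarchaeum ossiferum well, but that relative's ranking may not transfer.
2. Compare patterns with antibody-stained fixed cells, because brightness alone doesn't identify actin.
3. Choose the least disruptive matching probe. If none matches, confirm actin by antibody, then vary dose and time.
4. Measure growth separately. L. ossiferum protrusions grow about half as fast in FastAct movies, and similar slowing here would bias your rates. Time unstained cells by phase contrast.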